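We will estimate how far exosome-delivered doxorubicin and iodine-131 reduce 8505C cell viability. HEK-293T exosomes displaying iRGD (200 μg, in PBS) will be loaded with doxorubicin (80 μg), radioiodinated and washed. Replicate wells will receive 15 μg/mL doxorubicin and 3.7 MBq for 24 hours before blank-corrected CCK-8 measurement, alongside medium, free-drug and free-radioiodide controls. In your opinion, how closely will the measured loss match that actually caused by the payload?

An 8505C cell first encounters vesicles that bind its integrins and are internalised over the following hours. The loading ratio implies at least 38 μg/mL of exosomes, and perhaps roughly 100–200 μg/mL with incomplete loading. The carrier could disturb adhesion or metabolism, but HEK-293T exosomes are generally well tolerated, and the displayed iRGD is a small fraction of their mass. To distort the result seriously, they would have to rival about 26 μM doxorubicin, a strongly cytotoxic exposure. That is unlikely, although empty iRGD exosomes would confirm it.

As the day passes, doxorubicin reaches the nucleus and poisons topoisomerase II, while beta particles add DNA breaks. Assuming 100 μL per well, 3.7 MBq delivers roughly tens of grays, much of it from the medium, so cells in the free-radioiodide control are irradiated too. By 24 hours, some cells have died, while others are arrested and still reduce the CCK-8 reagent although they will never divide successfully. This matters for a claim about eventual killing, but those cells are legitimately counted in a measurement of metabolic viability at that time.

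The measured loss should therefore closely match the loss of viability caused by the payload at 24 hours, with the carrier contributing, at a rough estimate, only a few percentage points. Most of that early effect will probably come from doxorubicin. Eventual killing, particularly by iodine-131, will be greater and would need a later reading or a clonogenic assay.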